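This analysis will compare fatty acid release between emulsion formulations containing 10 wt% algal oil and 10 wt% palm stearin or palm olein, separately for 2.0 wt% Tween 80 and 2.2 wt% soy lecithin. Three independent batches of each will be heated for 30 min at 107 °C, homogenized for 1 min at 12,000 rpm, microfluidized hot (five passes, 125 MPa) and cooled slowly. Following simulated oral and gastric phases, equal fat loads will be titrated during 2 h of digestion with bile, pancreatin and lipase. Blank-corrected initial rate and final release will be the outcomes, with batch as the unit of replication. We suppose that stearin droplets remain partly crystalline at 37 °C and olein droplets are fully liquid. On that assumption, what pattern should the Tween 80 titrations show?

Let's start at the droplet surface. Tween 80 is nonionic, so we expect both emulsions to pass through gastric acid largely dispersed. Bile then displaces the surfactant and lipase attacks. Liquid triglyceride is readily available, whereas triglyceride packed in crystals is hydrolysed much more slowly.

Could different starting sizes override that? At equal fat load, area varies inversely with diameter, so cancelling an illustrative 30% slowdown would require stearin droplets about 30% smaller. We are microfluidizing both blends fully molten, with similar viscosities and interfacial tensions, the same surfactant level and five identical passes. Their sizes should be close, and crystals form only afterwards.

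Could those crystals cause partial coalescence? Some is possible, but small, well-coated droplets should limit it, and any loss of area would reinforce the stearin slowdown.

We should therefore see both Tween 80 curves rise quickly and then flatten, with olein giving the higher initial rate and probably the higher release at 2 h. Stearin emulsions will still digest substantially, because their algal oil and lower-melting palm triglycerides remain liquid, so the final gap may be modest.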